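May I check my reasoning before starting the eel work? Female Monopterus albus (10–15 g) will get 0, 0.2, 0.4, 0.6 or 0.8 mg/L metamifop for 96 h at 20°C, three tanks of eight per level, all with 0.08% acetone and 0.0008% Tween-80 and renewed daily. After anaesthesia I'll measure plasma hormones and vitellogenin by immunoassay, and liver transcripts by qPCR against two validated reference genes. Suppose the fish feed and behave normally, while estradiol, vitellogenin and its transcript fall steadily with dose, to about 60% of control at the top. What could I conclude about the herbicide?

My first thought is the solvent, since 0.08% acetone is on the high side. But every tank, including the control, gets the same acetone and Tween, so they can't explain a decline that follows the metamifop dose. Could the eels simply be sick and shutting down reproduction? Normal feeding and behaviour argue against that, and validated reference genes make a general loss of liver RNA a poor explanation.

Then I look at whether the measurements fit together. Estradiol drives hepatic vitellogenin transcription, which supplies the plasma protein, and all three fall in step across two different kinds of assay. That is the pattern I'd expect from reduced estradiol supply, although it doesn't distinguish an action on the ovary from one on the pituitary or on hormone clearance.

So, provided the trend holds with tanks as your replicates, you could conclude that metamifop has an anti-estrogenic endocrine effect in female eels. It lowers estradiol and vitellogenin production dose-dependently within 96 hours, by about 40% at a nominal 0.8 mg/L, without overt toxicity.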